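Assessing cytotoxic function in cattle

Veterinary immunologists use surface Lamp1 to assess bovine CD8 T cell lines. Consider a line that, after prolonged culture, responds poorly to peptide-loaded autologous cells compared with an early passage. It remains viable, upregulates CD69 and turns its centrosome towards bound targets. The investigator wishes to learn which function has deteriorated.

The customary test adds PMA and calcium ionophore and attributes any remaining deficit to the granules. Its flaw is that bypassing the antigen receptor leaves the requirement for integrin-mediated attachment in place. Cells that cannot grip or pull may activate and polarise normally yet secrete little.

Both passages should instead be incubated for 90 minutes unstimulated, with drugs, with targets, and with both. The target-dependent response is the Lamp1 signal with both minus that with drugs. Its selective disappearance suggests defective contact, whereas diminished release with drugs alone suggests defective secretion, assuming early-passage cells give a clear signal.

Attachment is then measured directly as the proportion of all labelled T cells paired with differently labelled targets. Beads presenting peptide-MHC, with or without co-immobilised ICAM-1, test the LFA-1 pathway. Adhesion assays and DNA tension probes distinguish binding from pulling. Granule studies follow when these functions are preserved.

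Evidence is chiefly murine and not uniform across laboratories. Readers should establish the drugs-only response and the effect of LFA-1 blockade in their own bovine lines.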